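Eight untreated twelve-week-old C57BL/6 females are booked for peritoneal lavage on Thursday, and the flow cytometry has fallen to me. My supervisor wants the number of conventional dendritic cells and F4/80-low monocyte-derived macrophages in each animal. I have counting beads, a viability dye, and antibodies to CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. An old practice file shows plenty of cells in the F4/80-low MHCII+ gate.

The standard shortcut calls everything CD115+ a macrophage, but the CD115+ CD11c+ subset also contains apparent dendritic cells. Each one would be added to the wrong total and lost from the right one. CD64 and CD206 cannot settle this, so I need a RELMα antibody.

I will surface-stain cold, fix, permeabilize and stain RELMα, setting its gate with a matched fluorescence-minus-one control. From live CD45+ lineage-negative singlets, I will remove F4/80-high cells and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for F4/80-low MHCII+ cells.

For each mouse, I will measure the double-positive count, D, and its RELMα+ fraction, p. Macrophages equal the CD115+ CD11c− count plus pD. Dendritic cells equal the CD115− CD11c+ count plus (1 − p)D.

Any Ly6C+ cells among the RELMα− double positives are probably maturing monocytes, so I will flag them. If RELMα separates badly, I will report bounds with D assigned wholly to each lineage. The supporting evidence is thin, and confirming the assignments would mean testing CCR2 or Flt3L dependence.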